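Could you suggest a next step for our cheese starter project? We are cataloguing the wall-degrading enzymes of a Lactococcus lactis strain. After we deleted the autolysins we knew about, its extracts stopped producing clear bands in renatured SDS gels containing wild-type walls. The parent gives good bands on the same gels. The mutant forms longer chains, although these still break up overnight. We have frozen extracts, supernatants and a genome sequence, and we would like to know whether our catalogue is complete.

Change the material in the gel first. A band appears only where wall material is lost, and a well cross-linked network can probably survive a weak enzyme's few cuts. Your gels may therefore be reporting only the strongly lytic enzymes.

Obtain or build a poorly cross-linked derivative of your own starter. The model is Enterococcus faecalis lacking its three class A penicillin-binding proteins, but equivalent deletions may not be viable in Lactococcus. Whichever mutant you choose, confirm by muropeptide analysis that monomers have risen relative to oligomers. Stay in your background if possible, because some hydrolases barely digest another strain's walls.

Harvest the derivative at an OD600 of about 0.3, then wash and autoclave the whole cells. Strip half with trichloroacetic acid and wash again. Cast the halves in separate resolving gels, starting at 0.2% weight/volume. You need both because removing wall polymers abolishes some activities and boosts others. Make control gels from identically prepared parental cells.

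Load extracts and about 20 µL of overnight supernatant from both the parent and the autolysin mutant. After electrophoresis, renature for 72 hours at 37°C in 25 mM Tris-HCl, pH 7.5, with 0.1% Triton. Try about 36 hours when comparing band strengths. Stain with 1% methylene blue in 0.01% potassium hydroxide.

If a band appears, submit the matching region of an ordinary gel for mass spectrometry. Delete each candidate, since the most abundant need not be responsible, and look for loss of the band and its return on complementation. Then test the purified enzyme in solution on your starter's native and stripped walls.

This approach rests on one enterococcal enzyme, and cross-linking is the likely rather than proven explanation. Your parental control gels will show whether it helps here. Even then, blank lanes cannot close the catalogue, because enzymes that refold poorly or need partners may still be missed.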